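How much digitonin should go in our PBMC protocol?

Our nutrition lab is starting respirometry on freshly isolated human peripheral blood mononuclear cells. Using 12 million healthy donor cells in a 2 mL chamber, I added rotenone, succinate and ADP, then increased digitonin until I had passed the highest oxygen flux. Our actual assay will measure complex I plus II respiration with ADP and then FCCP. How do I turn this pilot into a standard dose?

Run your actual assay at several single doses, and pick the one where ADP-stimulated respiration (P) and FCCP-stimulated respiration (E) match while both remain high. Your pilot only supplies a ceiling. That titration is biphasic in PBMCs, and its highest flux occurs with enough digitonin to compromise E.

Try 2, 3, 4, 5 and 6 µg/million healthy cells in individual chambers. Allow about 15 minutes with pyruvate and malate, add ADP, glutamate and succinate for P, and titrate FCCP for E. Correct both for respiration remaining after rotenone and antimycin A.

An underdose leaves P trailing E because ADP cannot enter unopened cells. An overdose pulls E under P, and a larger one drags both down, so agreement between two low rates does not count. Skip oligomycin and avoid overshooting FCCP, as either can mimic excess detergent.

This guidance rests on a single laboratory's experience, so verify it with each digitonin lot, using blood of the same age as your study samples and under 24 hours old.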